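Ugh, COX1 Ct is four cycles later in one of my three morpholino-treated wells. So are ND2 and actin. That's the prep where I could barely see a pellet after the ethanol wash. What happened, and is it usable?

You almost certainly lost most of the RNA pellet during the ethanol wash. Four cycles means about 16-fold less template, and the same shift in COX1, ND2 and actin points to input rather than a morpholino effect. Ethanol or phenol carryover inhibiting the reaction is the next possibility, followed by fewer cells in that well.

It may well be usable, since normalising to actin should cancel a shared shift. I'd decide like this:

1. Check the raw data. You want Cts below about 30 and within each assay's linear range, with technical replicates agreeing within 0.3 to 0.5 cycles and single melt peaks if you use SYBR.
2. Check that sample's no-RT control. It should be at least five cycles later, which matters here because COX1 and ND2 primers also amplify mtDNA.
3. Measure the RNA, ideally by fluorescence. A low yield fits pellet loss. If you supposedly put equal amounts into the RT, suspect an inflated NanoDrop reading, inhibition or degradation.
4. Run the cDNA neat and diluted 1:5. A clean sample shifts about 2.3 cycles. A clearly smaller shift means PCR inhibition, so clean up the RNA and repeat the RT.

If it passes, keep it, note the low yield and check that your conclusion holds with and without it. If it fails, repeat the RT with more RNA if you have any, or exclude it on technical grounds, regardless of whether its COX1 result suits you. The other two wells give you a provisional answer, but repeat the treatment with matched controls before doing statistics.

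Next time, add 10 to 20 µg of glycogen or GlycoBlue before precipitation and point the tube hinges outwards so you know where the pellet is. Pipette off the 75% ethanol rather than pouring, because pellets come loose easily at that step.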